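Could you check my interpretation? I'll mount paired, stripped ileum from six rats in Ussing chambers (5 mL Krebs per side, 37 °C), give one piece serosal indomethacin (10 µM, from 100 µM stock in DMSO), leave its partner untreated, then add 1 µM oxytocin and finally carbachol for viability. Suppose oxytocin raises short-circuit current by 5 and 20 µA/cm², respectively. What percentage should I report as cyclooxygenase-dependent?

The tempting calculation is (20 − 5)/20, or 75%, which assumes that cyclooxygenase inhibition is the only difference between partners. Let's check what we actually put in the bath.

Going from a 100 µM stock to 10 µM is only a tenfold dilution. We therefore add about 0.5 mL of DMSO to a 5 mL chamber, making the serosal solution roughly 10% DMSO, while the partner gets none. At the usual 0.1% we could reasonably expect little solvent effect, but we are a hundred times higher.

Neat DMSO is about 14 M, so we have about 1.4 M on one side, against roughly 0.3 osmol/L for Krebs. DMSO crosses membranes, so it won't exert its full osmotic pressure indefinitely, but the opposite bath is a 5 mL sink and the gradient will persist. We should expect water shifts, altered resistance and disturbed membrane and enteric nerve function, along with about 10% dilution of the serosal salts. To explain the entire difference, the solvent would have to suppress the response by three quarters. At this concentration that is quite plausible, so it could account for some or all of the missing 15 µA/cm².

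Does carbachol rescue the interpretation? A reduced response would point towards general impairment, but a surviving one only shows that the epithelium can still secrete to a strong, direct stimulus. It wouldn't establish that oxytocin's signalling pathway was intact.

We therefore can't report any percentage as cyclooxygenase-dependent from this design. The 75% is the reduction caused by indomethacin plus 10% DMSO. We should make a 10 mM stock, add 5 µL per 5 mL, and give the partner 5 µL of DMSO, since matching the controls at 10% would only compare two compromised tissues. Then we can calculate 100 × (1 − indomethacin response/vehicle response) for each rat and report that as the indomethacin-sensitive percentage.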